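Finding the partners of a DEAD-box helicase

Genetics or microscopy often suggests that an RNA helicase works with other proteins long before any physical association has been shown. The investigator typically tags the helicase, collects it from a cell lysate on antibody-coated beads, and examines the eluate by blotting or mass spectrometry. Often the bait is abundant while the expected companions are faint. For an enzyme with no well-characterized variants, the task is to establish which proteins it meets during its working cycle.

An eluate contains only what stays bound through lysis and washing. DEAD-box helicases release their substrates as they turn over ATP, so brief associations are easily lost. Changing the motif II glutamate to glutamine traps Vasa complexes, but the same change weakens DDX43's association with its Argonaute partner. Neither loss of ATPase activity nor tight RNA binding shows that a mutant retains proteins. It is safer to let normal complexes form and then withdraw the magnesium that hydrolysis requires.

1. Express the full-length wild-type helicase, and prepare control cells lacking tagged bait.
2. Lyse in 30 mM HEPES-KOH, pH 7.3, containing 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Omit magnesium and ATP, and verify that the beads withstand the reductant.
3. Incubate with beads for one hour at 4°C, then wash three times in the same EDTA buffer.
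4. In parallel, process one sample with 5 mM magnesium acetate replacing EDTA, and another with magnesium plus ATP or its nonhydrolyzable analog AMP-PNP. This matters because some partners require nucleotide and others are displaced by it.
5. Blot for a likely partner, divide its signal by recovered bait, and select the buffer with the greatest enrichment over the control. Lacking a candidate, inspect bait-specific bands by silver staining. For discovery, analyze samples both with and without nucleotide.
6. Use a mutant only if it surpasses wild type in this test.
7. Verify hits by reciprocal immunoprecipitation of endogenous proteins and pull-downs with purified helicase. A longer list is not necessarily a more specific one.

Evidence for both the benefit of chelation and the failure of the mutant is narrow, so let the pilot decide. Avoid EDTA for complexes that depend on divalent metals, such as ribosomes, and restore magnesium before measuring activity.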